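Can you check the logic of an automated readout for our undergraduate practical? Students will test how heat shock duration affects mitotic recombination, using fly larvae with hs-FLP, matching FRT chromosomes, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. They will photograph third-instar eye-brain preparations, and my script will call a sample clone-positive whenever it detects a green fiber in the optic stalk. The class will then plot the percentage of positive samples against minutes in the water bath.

Your curve would probably sit near 100 percent even at zero minutes. The stalk carries Bolwig's nerve, which expresses GFP with this driver in spite of Tub-Gal80, so a green fiber there does not demonstrate recombination.

Make the script require labeled cell bodies in the eye disc. Have students mark and ignore the bundle that arrives from near the mouth hooks and crosses the disc without originating there. This labeling is not extensively documented, so try unshocked larvae of the same genotype before class. Those showing only the nerve must come out negative.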